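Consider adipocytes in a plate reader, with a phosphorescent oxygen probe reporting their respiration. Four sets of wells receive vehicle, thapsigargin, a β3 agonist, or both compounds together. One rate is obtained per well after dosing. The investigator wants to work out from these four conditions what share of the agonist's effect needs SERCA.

Measure responses from the untreated rate, rerunning with readings before drug (B), after drug (D) and after agonist (P).

To see why, let the agonist alone raise respiration by R, and thapsigargin alone by s. If together they still reach B + R, subtracting the thapsigargin-only wells leaves R − s. Apparent inhibition is then s/R, although stimulated respiration never changed. The subtraction assumed that the effects add.

Subtracting B instead returns R. Hence the sensitive fraction is 1 − (P − B)drug / (P − B)vehicle, and only a fall in P − B suggests dependence.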